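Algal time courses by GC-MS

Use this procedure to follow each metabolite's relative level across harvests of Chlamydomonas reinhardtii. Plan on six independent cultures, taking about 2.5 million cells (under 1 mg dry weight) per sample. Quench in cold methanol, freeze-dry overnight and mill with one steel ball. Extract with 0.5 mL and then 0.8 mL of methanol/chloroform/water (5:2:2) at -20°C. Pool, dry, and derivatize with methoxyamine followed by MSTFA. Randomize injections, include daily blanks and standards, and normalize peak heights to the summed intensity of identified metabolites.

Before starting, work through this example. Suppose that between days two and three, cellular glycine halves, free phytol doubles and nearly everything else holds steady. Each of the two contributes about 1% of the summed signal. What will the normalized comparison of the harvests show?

Let's put day two on the board as 100 units of summed signal, with one unit of glycine, one of phytol and 98 of everything else. On day three, glycine falls to 0.5 and phytol rises to 2, so our total becomes 100.5. Dividing by a sum can make steady compounds appear to move, but ours has shifted by only half a percent. We would need a large change in a dominant peak for that to mislead us.

Now we ask whether the solvent is shaping the result. Glycine is very polar and phytol is greasy, so one methanol/chloroform/water mixture may well recover them differently. Suppose, for illustration, that we recover 90% of the glycine and 60% of the phytol. Those factors affect the peak heights, but we are comparing each compound with itself across days, so they cancel. To hide either change, recovery would have to shift twofold between harvests. With under a milligram of milled material extracted in two rounds totalling 1.3 mL, and cells of nearly unchanged composition, that is implausible.

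We might also wonder about phytol released from chlorophyll during preparation, since the bound pool is large. A constant background equal to the day-two free pool would turn our doubling into a 1.5-fold rise. But we quench cold, freeze-dry and extract at -20°C, which restrains enzymatic cleavage, and there is no saponification step. We have little reason to expect a background that large.

So we divide 0.5 and 2 by 1.005. The normalized comparison will show glycine at about 0.50 times its day-two level and free phytol at about 1.99 times. The steady metabolites will sit at about 0.995, indistinguishable from no change. The procedure will recover the halving and the doubling as written.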